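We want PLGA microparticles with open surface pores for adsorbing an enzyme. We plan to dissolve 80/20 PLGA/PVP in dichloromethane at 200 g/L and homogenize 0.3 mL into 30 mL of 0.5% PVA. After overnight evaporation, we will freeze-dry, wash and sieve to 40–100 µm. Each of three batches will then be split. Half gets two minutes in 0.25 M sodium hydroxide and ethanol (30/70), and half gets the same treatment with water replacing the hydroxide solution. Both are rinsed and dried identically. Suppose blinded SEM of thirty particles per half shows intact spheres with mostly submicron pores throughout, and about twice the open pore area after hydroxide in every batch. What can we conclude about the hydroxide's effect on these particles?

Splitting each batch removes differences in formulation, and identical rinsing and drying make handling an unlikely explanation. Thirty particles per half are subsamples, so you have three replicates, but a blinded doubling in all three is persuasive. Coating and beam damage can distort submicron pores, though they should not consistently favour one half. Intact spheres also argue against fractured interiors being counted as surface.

Does the comparison half isolate what you are asking about? It spends the same two minutes in about 70% ethanol, so it has the same opportunity for softening and for leaching leftover PVP. The ingredient that differs is sodium hydroxide, which makes this the appropriate control for its effect.

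The change is also chemically reasonable. Hydroxide cleaves the ester bonds in PLGA, and removing a thin layer can widen openings and uncover pores just beneath the surface. Doubling a round pore's area takes only about a 40% increase in diameter, so pores can gain that much and remain submicron while the sphere keeps its shape.

The fine starting texture reflects how the emulsion was made, including its ratio of oil to water. Both halves share that history, so it cannot account for the difference between them, and your aim of open surface pores does not require larger ones.

I would conclude that brief hydroxide etching reproducibly increases these particles' open surface porosity, to about twice that of the matched control, while leaving them intact with mostly submicron pores. I am confident of that under these conditions. Report it as three paired batches and go on to measure enzyme adsorption.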